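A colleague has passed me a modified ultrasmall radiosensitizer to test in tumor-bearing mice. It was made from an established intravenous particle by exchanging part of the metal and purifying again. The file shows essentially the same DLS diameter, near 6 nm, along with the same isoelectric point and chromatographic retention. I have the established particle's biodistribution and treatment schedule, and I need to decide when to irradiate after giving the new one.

What I need is a window when the tumor still holds particles and the circulation has lost them. The file cannot supply that. Purification may have discarded the smallest particles, and around the 6–8 nm renal threshold a nanometer or two can greatly lengthen circulation without showing on DLS. That mechanism remains a hypothesis with narrow support, so I will test size and clearance separately.

For size, I will analyze both particles together by Taylor dispersion with ICP-MS, resolving fragments with a multi-Gaussian fit. The diffusion coefficient is D = r²t/(24σ²), from capillary radius, mean elution time and temporal variance. Dividing thermal energy kT by 3πηD, where η is viscosity, gives diameter.

For clearance, both go into our model at treatment dose. At least three animals each are sampled at the established interval, 1, 4 and 24 hours, and 7 days, for metals in blood, tumor, kidney, liver, spleen and field tissues. I will wait for low blood and neighboring levels with good tumor retention, even if uptake peaks earlier. Should the schedules diverge, comparing efficacy will also require groups with identical timing.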